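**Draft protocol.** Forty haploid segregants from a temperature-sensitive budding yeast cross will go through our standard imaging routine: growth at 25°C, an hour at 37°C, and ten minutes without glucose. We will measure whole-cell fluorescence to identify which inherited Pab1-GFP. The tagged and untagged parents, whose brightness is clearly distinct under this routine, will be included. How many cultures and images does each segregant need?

**Comments.** The positive control undergoes a strong pretreatment, and anything that makes a positive control resemble a negative one can hide real differences. An hour at 37°C can suppress starvation-induced stress granules, so a test of granule assembly would call for ten minutes at 37°C or an hour at 33°C.

To mislead us, though, the suppression must affect the quantity being scored. Here that is total fluorescence, and a tagged cell glows whether its Pab1 is clustered or diffuse. Granules may well be scarce without changing any genotype call, so the routine can stand.

1. Grow one culture per segregant.
2. Photograph two or three fields at the exposure used for the parents.
3. Classify each segregant by comparing its median cell brightness with theirs.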